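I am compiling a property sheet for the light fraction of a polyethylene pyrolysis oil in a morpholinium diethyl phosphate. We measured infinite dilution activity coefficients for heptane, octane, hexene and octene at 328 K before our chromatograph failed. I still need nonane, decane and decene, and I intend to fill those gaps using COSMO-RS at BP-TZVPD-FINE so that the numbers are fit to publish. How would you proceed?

Start with BP-SVP-AM1. Although cheapest, it is usually closest for hydrocarbons in diethyl phosphates, erring low. BP-TZVP errs lower, and FINE inflates alkanes around tenfold, with long chains suffering most. Save FINE for alcohols, ketones and ethers, where it excels.

This pattern has not held for everyone, so calculate your four measured compounds at all three levels, using matching input files and the ion-pair basis. For alkanes and alkenes separately, adopt the level that minimizes the root mean square of ln(predicted/measured). Label the filled gaps as uncertain by about twofold.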